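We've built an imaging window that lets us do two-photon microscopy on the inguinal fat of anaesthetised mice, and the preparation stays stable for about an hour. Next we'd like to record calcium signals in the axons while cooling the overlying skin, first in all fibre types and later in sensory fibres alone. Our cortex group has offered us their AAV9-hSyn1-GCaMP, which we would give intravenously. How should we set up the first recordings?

Begin by swapping the promoter. What works in cortex can, after systemic delivery, miss this depot's tyrosine hydroxylase (TH) and CGRP axons despite their synapsin content. You would be recording an unrepresentative handful, and no laser setting will reveal a fibre without the indicator. Even anti-GFP staining afterwards doesn't recover them.

Give AAV9-EF1α-GCaMP retro-orbitally at 1e12 vector genomes (vg), and image after four weeks. It should reach both classes with less stray expression than CAG. Draw your regions on axon segments well away from fluorescent cells, which can have calcium signals of their own.

Labs have had mixed outcomes, so fix your first pads, stain for GFP, TH and CGRP, and measure how much of each class expresses the indicator. Image a saline control too.

For the sensory recordings, keep EF1α and use a Cre-dependent version in Nav1.8-Cre mice, injecting about 3e11 vg of PHP.S into the pad. Budget for roughly 30% coverage of the targeted axonal area, and check Cre-negative mice for leak in adipocytes.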